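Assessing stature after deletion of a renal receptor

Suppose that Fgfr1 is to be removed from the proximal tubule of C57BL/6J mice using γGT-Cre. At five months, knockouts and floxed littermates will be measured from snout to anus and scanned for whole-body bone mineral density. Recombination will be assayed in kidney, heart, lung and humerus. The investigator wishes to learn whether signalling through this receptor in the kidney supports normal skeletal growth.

The humerus cannot represent the whole skeleton. This combination yields an excision signal in spine, on limited evidence, while long bone remains negative. Most knockouts have curly tails and somewhat fewer than half have vertebral deformities, whose cause is unknown.

Assay spine as a separate tissue in several Cre-positive flox/+ mice, with Cre-negative controls. Examine tails and take spinal radiographs across the cohort, tallying defects by genotype. Where either excision or malformation appears, describe body length and whole-body density as potentially confounded, and withhold the conclusion that the kidney caused the difference.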